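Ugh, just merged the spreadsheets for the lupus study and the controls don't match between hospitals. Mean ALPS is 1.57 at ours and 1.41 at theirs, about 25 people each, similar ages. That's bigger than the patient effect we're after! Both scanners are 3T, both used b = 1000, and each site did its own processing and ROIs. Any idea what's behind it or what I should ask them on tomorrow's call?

My best bet is ROI placement, since a few millimetres can shift ALPS that much. Your ROIs may catch more left-right crossing fibres, which raise Dxx even in pure blue or green voxels. Tomorrow, ask for:

- ROI screenshots, sizes and their formula, including which hemisphere they used.
- Whether they avoid crossings, say by excluding voxels where the eigenvalue ratio λ2/λ3 exceeds about 1.8 (a rough screen that itself lowers ALPS).
- Processing details, especially distortion correction and whether tensors were reoriented, since head tilt changes ALPS.
- Voxel size, TE, directions and scanner model, which matter even at matching b values.

The quickest test is to swap ten raw control scans each way and process them as usual. If the gap follows the analyst, rerun everyone through one pipeline with shared template ROIs. If it follows the scans, suspect acquisition or recruitment, which scanning a few volunteers at both sites would separate.

Either way, include site as a covariate. Provided both hospitals have patients and controls, the lupus comparison should survive.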